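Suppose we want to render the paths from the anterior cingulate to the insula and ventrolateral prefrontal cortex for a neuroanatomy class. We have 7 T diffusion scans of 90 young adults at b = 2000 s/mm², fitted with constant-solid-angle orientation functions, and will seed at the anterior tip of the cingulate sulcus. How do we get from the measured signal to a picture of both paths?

Diffusion attenuates the signal differently along different directions, which yields an amplitude F(v,d) for voxel v and direction d. If a tracker samples in proportion to amplitude, its odds of stepping laterally (L) rather than anterior–posteriorly (A) are F(v,L) / F(v,A). In deep frontal white matter A dominates, so these odds are poor at successive steps, and most brains show no insular path.

Now align the subjects' voxels and orientations, take each amplitude's standard deviation across subjects, and define

F′(v,d) = F(v,d) / SD(v,d).

The odds are multiplied by SD(v,A) / SD(v,L), so lateral steps gain wherever the anterior–posterior amplitude varies more between people. Flooring tiny SDs keeps the quotient stable, and restoring each voxel's total leaves the odds intact. This might amount to mere flattening, so the added streamlines need not trace real axons.

Track normally first. If the paths are unreliable, apply the division in native space to the deep frontal white matter at the sulcus tip and retrack with the same settings, which usually restores them. Show the class both renderings, with macaque tracing as the evidence for the connections.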